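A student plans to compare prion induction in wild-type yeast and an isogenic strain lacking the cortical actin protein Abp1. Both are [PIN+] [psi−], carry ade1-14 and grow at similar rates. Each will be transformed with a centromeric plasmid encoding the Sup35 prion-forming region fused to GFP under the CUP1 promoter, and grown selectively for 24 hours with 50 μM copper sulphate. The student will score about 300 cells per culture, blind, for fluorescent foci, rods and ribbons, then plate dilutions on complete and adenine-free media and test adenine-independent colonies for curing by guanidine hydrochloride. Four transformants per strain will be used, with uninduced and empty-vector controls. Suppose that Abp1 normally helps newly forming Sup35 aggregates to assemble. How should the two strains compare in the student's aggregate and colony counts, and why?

Prion induction depends strongly on how much Sup35 fusion protein is made, so the comparison relies on similar expression in both strains. For expression to explain a deficit, the mutant would have to make consistently less protein. There is little reason to expect that here. The strains are isogenic, grow at similar rates and receive the same low-copy plasmid and copper dose, and Abp1 is an actin-binding protein with no established role in controlling CUP1. Plasmid copy number varies somewhat among cells, but this affects both strains and is averaged over hundreds of cells and four transformants.

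The strain lacking Abp1 should therefore have a smaller proportion of cells with foci, rods and ribbons, and more with only diffuse fluorescence. Overproduction and [PIN+] still promote nucleation, but without Abp1 the new aggregates will assemble less efficiently.

Because cells bearing these structures are the main source of new [PSI+] cells, the mutant should also yield fewer guanidine-curable, adenine-independent colonies per colony on complete medium. Curing excludes genetic revertants and suppressors. In both strains, prion colonies will usually be less frequent than aggregate-bearing cells, since some of those cells die or fail to transmit a stable prion. Uninduced and empty-vector controls should give few or none.

Both counts should be lower without Abp1, though probably still above background, because Abp1 assists assembly and need not be essential for it.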